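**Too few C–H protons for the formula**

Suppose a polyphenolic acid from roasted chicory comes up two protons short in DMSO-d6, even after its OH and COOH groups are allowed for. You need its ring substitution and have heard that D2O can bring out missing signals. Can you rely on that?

It works for salvianolic acid O. Without D2O, that compound's spectrum lacks an aromatic and an oxymethine proton, so a ring can look too substituted. With D2O, both show as broad singlets. For a chicory acid, it is a sensible first attempt that could fail.

Add a few microlitres to the existing tube, repeat the acquisition with identical settings, and count every new C–H peak, however broad. An unchanged spectrum does not prove extra substitution. Assign the rings if the total now fits, and otherwise keep the assignment open.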